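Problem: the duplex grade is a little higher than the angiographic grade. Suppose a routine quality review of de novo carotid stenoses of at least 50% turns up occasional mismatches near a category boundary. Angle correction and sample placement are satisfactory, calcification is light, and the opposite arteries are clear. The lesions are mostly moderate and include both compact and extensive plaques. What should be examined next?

The usual response is to raise the velocity threshold for everyone, but that ignores lesion length and may undergrade short stenoses. Longer lesions can produce slightly higher velocities, even though they add resistance. It is unclear whether length is the cause or a marker of tighter, rougher plaque. Findings vary between labs, so test this explanation locally.

Measure each lesion's total length in diastole, using the angiographic view that shows it longest. Obtain minimal area by densitometry or intravascular ultrasound, since a circular estimate from diameter can nearly halve it. Include correctly graded cases too, and expect to need perhaps 200–300 lesions. Regress log peak-systolic velocity on log area and log length.

If the length coefficient is clearly positive, try fitting velocity against length divided by area and solving for area, avoiding velocities near or below the intercept. This remedy is unproven. Accept it as a supplement only if it beats velocity alone in held-out patients and duplex lengths match angiography. Otherwise, retain validated criteria, record length, and settle borderline cases with other imaging.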